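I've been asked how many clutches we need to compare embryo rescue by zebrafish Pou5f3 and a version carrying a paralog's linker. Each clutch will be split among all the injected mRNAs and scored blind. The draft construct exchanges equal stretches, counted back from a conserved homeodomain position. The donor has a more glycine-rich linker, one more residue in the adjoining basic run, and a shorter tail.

Clutch quality would be the obvious concern, but splitting each clutch takes care of it. Before counting embryos, though, I notice that our edit ends against a motif of unequal length. Where two functions sit that close, one edit can damage both. A mutation meant to stop BRAF kinase pairing also weakens the binding of some drugs, so a lost drug response overstates the need for pairing.

Our counting would attach a donor basic residue to the recipient's DNA-binding run, and I'd charge any harm to the linker. One such arginine seems to abolish the remaining reprogramming activity of a mouse Oct4 chimera. In fish that's only a suspicion, but more clutches could never resolve it.

I'll align the runs as whole units, gap the shorter internally, and cut outside them even if the protein changes length. Then I'll pilot wild type and both junction versions at matched expression, and choose the number of clutches to detect whatever defect the two versions share.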